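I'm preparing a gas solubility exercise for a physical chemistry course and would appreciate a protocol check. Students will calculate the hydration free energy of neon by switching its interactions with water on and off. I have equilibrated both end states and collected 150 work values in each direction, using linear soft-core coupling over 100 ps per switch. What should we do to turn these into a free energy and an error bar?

Your protocol can stay as it is. The coupling path needs more thought when a large molecule appears within a few picoseconds, trapping water that is later squeezed out irreversibly. In that setting, enveloping distribution sampling with negative s and a sliding offset reduces the wasted work. Neon is a single small atom. Water spontaneously forms gaps of about its size and rearranges far faster than your 100 ps ramp, so the extra setup would buy very little.

Have the students verify that the starting snapshots were spaced beyond the correlation time. Next, they should overlay the insertion work histogram with the sign-reversed removal histogram and look for substantial overlap. They can then solve the Bennett acceptance ratio equation using both sets, treating insertion as forward. The answer should lie between the means of those two histograms, within sampling noise.

For the error bar, resample each direction with replacement, repeat the calculation about 1,000 times, and take the standard deviation. Match standard states before comparing with tabulated solubilities.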